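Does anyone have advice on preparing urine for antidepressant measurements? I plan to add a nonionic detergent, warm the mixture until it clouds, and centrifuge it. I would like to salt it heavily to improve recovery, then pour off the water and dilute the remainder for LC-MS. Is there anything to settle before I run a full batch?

Find out where the detergent ends up before you pour. In human EDTA plasma with 6% Triton X-114 near neutral pH, heated to 60 °C and spun at 25 °C, 20–30% (w/v) ammonium acetate can leave it between two aqueous layers. Decanting removes the top layer, while the bottom one stays and dilutes the extract. Your urine mixture could do likewise, so look for it in a spiked sample.

Heavy salting also buys little in plasma. Using 10% gives two layers, 20% recovers only about a tenth more antidepressant on average, and 30% does worse than both. Moving to about pH 10 at 10% gains roughly a third.

Run spiked urine at 10% and at your intended level, count the layers and locate the viscous phase. If it is in the middle, my first attempt would be to decant and then remove the bottom liquid by microsyringe, comparing retained volume, recovery and matrix effect with decanting alone.

Start with 10% salt and alkaline pH, and decant the batch once you see two layers with the detergent underneath.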